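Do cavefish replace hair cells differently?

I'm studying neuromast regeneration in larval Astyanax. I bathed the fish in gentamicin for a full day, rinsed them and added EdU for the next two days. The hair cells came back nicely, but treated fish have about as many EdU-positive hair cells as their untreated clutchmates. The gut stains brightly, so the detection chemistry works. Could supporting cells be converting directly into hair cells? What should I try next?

Repeat the experiment with EdU in the gentamicin bath for the entire 24 hours, then move the fish to plain medium for two days. Give clutchmates EdU alone over the same interval. The zebrafish concentration, 500 µM, is a starting point whose tolerability you should check.

Your missing cells may simply have replicated their DNA before you offered any label. In zebrafish, division peaks about 12 to 21 hours after acute injury, which would be while your fish were still in the drug. Those precursors would yield unlabeled hair cells, while ordinary growth keeps adding labeled ones to your controls. A bright gut can't tell you whether you caught the right hours.

Fix a few fish at the rinse too, so you can subtract their mean hair cell count from the final counts and measure replacement independently.

This explanation is inferred from zebrafish kinetics, with little direct evidence behind it. For cavefish, run a recovery-only pulse and one spanning both periods alongside the early pulse before arguing for direct conversion.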